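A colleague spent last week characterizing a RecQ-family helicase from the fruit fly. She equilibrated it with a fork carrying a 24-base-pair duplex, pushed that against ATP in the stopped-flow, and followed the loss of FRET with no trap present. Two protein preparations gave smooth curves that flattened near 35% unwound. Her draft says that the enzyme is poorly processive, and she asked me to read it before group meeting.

The height at which such curves flatten can depend strongly on the order of mixing. A helicase that has been warmed with ATP may unwind roughly twice as much as one left waiting on DNA. Her two preparations went through the same protocol, so their agreement cannot exclude this, and the conclusion is premature.

My main request is a matched pair of runs. She should repeat her protocol alongside one in which enzyme sits with ATP and magnesium and the fork starts the reaction. Five minutes at 37 °C suits both, with final concentrations of 2 mM ATP, 10 mM magnesium, 100 nM protein and 2 nM fork.

Next she should try other waiting times and ATP levels, without assuming that more is better. Multiplying basal kcat by the enzyme concentration in the syringe and the waiting time estimates the ATP already spent. She should fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if that suffices, and compare summed amplitudes as well as rates. A real improvement will vanish with an ATPase-dead mutant.

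I would also assay each size-exclusion fraction and repeat the sizing with ATP, which can break up oligomers. Monomeric protein still needs both orders. Both fork arms deserve variation, because a short 3′ tail or a missing 5′ tail can depress yield.

Her processivity claim needs its own experiment, in which ATP and excess single-stranded trap reach preformed complexes together. Starting with DNA cannot substitute, since binding then contributes to the kinetics. Strands meant to prevent reannealing can act as traps too.

This behavior rests on evidence from yeast Hrq1 alone, with no settled mechanism, and her enzyme may differ. If the pair agrees, she should pursue reannealing, inactivation and ATP exhaustion. Either way, each reported yield should state its order, fork and turnover regime.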